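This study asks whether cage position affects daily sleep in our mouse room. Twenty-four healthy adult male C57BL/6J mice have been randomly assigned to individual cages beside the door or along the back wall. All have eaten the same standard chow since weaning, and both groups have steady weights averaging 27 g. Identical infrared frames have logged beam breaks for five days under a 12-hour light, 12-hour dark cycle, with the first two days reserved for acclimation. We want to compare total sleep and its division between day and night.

Sleep will be estimated with the standard 40-second inactivity rule. That rule can hide the extra sleep of obese mice, and a recent diet change can alter sleep without a corresponding change in activity. These animals are lean, similar in weight and on their lifelong diet, so the usual scoring is appropriate. In such mice it agrees with EEG about nine-tenths of the time.

1. We will discard the two acclimation days and retain three complete light-dark cycles for each animal.
2. With cage location concealed from the analyst, we will inspect the records for blocked beams, logging gaps and husbandry visits. Affected periods will be marked as missing, so that a silent instrument is not counted as a sleeping mouse.
3. We will calculate the intervals between consecutive beam breaks. Every interval lasting at least 40 seconds will be scored as sleep in its entirety, and all other valid time as wake.
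4. Scored intervals that cross a lighting transition will be divided at that transition. Percentage sleep in each phase will equal 100 times sleep time divided by valid recording time. Multiplying this percentage by 7.2 gives minutes per 12-hour phase.
5. We will average across the three days to obtain one light value and one dark value per mouse, and add them for the daily total. The mouse is the unit of analysis.
6. Daily totals will be compared with Welch's t-test. A mixed model containing location, phase and their interaction, with a random intercept for mouse, will test whether sleep is distributed differently between day and night.
7. We will plot two-hour profiles and report group differences in minutes with 95% confidence intervals.

The methods section will describe the outcome as sleep estimated from inactivity and state the threshold. No EEG surgery is needed for this question.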